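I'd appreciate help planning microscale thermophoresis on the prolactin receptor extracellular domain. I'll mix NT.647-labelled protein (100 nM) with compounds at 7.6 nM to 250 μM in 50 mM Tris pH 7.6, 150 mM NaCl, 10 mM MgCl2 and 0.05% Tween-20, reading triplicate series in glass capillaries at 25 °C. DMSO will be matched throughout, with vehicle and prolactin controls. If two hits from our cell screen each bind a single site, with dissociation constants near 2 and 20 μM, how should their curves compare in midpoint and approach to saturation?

For single-site binding, the occupied fraction is the free compound concentration divided by the sum of that concentration and the dissociation constant. The first concern is whether the receptor depletes free compound enough to shift the curves. At half occupancy, 100 nM protein binds 50 nM compound, giving midpoints of 2.05 and 20.05 μM. These shifts of 2.5% and 0.25% are negligible.

The second concern is whether binding gets close enough to completion. The range corresponds to sixteen twofold dilution points, and occupancy at 7.6 nM is below 0.4% for both compounds, so both baselines are covered. At 250 μM, the tighter compound is at 125 times its dissociation constant and the weaker at 12.5 times, enough for both curves to bend towards a plateau. Time is unlikely to be limiting: even a slowish assumed association rate of roughly 10,000 per molar per second gives relaxation times of at most about 50 and 5 seconds, well within a ten-minute incubation.

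The third concern is compound aggregation or precipitation at the highest concentrations, which matched DMSO would not correct. This would matter more for the weaker hit, whose plateau estimate depends on the last few points. Nothing given suggests poor solubility, however, and Tween-20 reduces aggregation and sticking. Irregular traces or concentration-dependent initial fluorescence would be reasons to revisit this.

The normalised curves should therefore have essentially the same shape on a logarithmic axis, with midpoints near 2 and 20 μM, one decade or about 3.3 dilution steps apart. The tighter compound should reach 90% occupancy near 18 μM and 99% at the top, showing a clear plateau. The weaker should reach 90% near 180 μM and about 93% at the top, still rising gently, so its fitted plateau and affinity will be somewhat less precise. Raw amplitudes and directions may differ and do not rank affinity.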